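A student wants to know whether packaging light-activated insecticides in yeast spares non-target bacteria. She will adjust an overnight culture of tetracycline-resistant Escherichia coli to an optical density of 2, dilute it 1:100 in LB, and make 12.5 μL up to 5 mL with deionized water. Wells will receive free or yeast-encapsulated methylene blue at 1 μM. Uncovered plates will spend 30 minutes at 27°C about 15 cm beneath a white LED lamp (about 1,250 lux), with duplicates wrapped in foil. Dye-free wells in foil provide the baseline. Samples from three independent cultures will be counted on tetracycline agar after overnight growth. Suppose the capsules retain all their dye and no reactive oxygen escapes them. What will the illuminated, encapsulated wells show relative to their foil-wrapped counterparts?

If the capsules keep both the dye and its reactive oxygen inside, I need some other route by which light could lower the count. The first I think of is the lamp itself. For white LEDs, 1,250 lux is roughly 0.4 mW/cm², so 30 minutes delivers about 0.7 J/cm², only part of it blue and essentially none ultraviolet. Killing E. coli through its own pigments generally takes tens to hundreds of J/cm² of violet or blue light. This exposure falls far short, and it is also too weak to heat the wells appreciably.

Next I wonder about photosensitisers carried over from the culture, since LB contains riboflavin and any tetracycline used for selection is photoactive. But the culture is diluted 1:100 and then 1:400, leaving tetracycline below roughly a nanogram per millilitre, and the LB itself is diluted 400-fold. At this light dose, neither should matter. Deionized water may stress the cells a little, but stationary-phase E. coli tolerates half an hour in it well, and the foil wells share that stress.

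The uncovered wells could also evaporate more than the wrapped ones. I would expect a volume loss of roughly a few percent, perhaps somewhat more in very small wells, which would nudge counts upward by less than ordinary plating scatter.

So I expect the illuminated, encapsulated wells to give about the same colony counts as their foil-wrapped counterparts, and both to be near the dye-free baseline, roughly a few times 10⁴ CFU/mL before any further dilution by the additions. That would support the idea that packaging spares these bacteria under this exposure, provided the free methylene blue shows light-dependent killing in the same experiment.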